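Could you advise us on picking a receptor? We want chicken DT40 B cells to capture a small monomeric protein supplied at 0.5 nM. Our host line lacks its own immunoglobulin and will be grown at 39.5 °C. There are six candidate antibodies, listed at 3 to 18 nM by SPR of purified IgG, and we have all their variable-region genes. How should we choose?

You needn't fear mispairing with endogenous chains, since your host makes none. The difficulty is that everything you know about these candidates comes from outside the setting where they'll work. Modest advantages don't always survive when a protein is rebuilt and moved.

Here the move is from free IgG to a B cell membrane. In mouse cells binding insulin, the apparently weaker antibody can make the much more retentive receptor, even at equal expression. Nobody knows why, and few clones support the observation, so I can only suspect it in DT40. Still, taking the 3 nM antibody on trust might lose you your best receptor.

Let the cells choose. Express all six in membrane form alongside a nonbinder, stain surface immunoglobulin with a Fab, and compare cells of the same brightness. Titrate singly biotinylated antigen from 0.1 nM to saturation. Separately, load labeled antigen, add excess unlabeled protein and time the decay. Keep the clone with the greatest fractional occupancy at 0.5 nM, using half-life to support the choice.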